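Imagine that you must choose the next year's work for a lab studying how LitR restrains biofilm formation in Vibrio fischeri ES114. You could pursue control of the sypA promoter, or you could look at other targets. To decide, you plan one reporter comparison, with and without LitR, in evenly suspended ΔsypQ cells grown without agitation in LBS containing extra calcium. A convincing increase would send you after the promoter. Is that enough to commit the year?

You can expect your increase, and it will be around twofold. But leave sypQ in place, and removing LitR adds very little. Your choice of strain would be choosing your research program.

Why the difference? We have two ideas, neither tested. Perhaps losing both regulator and polysaccharide provokes stress or feedback that raises transcription. Then you should believe the intact strains. Or perhaps LitR acts in both backgrounds, and the busiest cells hide in the biofilm where your assay misses them. Then you should believe the deletion strains. Notice that these point in opposite directions, so you can't just pick your favorite pair.

Here is what you do. Grow wild type, the litR mutant, the sypQ mutant and the double mutant under those biofilm conditions, along with a promoterless control. Assay the customary sample from each. Next, lyse everything you left behind, and I do mean the surface layer and the material on the walls. Nobody has shown that this corrects the measurement, but it is where to begin. Look down the microscope to confirm that the cells are broken. Assay the lysate and express activity relative to protein. Finally, in each background, divide the value without LitR by the value with it.

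Do clumps remain, or is your signal barely above the control? Then fix the assay and try again. Do the backgrounds differ only in the small samples? That suggests biased measurement. Do they still differ with everything recovered? That argues for biology, though it names no mechanism.

Now make your choice. If whole cultures show a similar increase in both backgrounds, pursue the promoter using the nonclumping strains. If they disagree, let the intact whole cultures decide, and if those show little effect, put the other targets first.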